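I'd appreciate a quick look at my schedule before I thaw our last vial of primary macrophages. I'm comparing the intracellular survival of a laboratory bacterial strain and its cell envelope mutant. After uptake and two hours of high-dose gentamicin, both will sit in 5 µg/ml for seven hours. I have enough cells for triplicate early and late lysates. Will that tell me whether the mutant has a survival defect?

It could show a defect that isn't there. Macrophages gradually internalize gentamicin, and if the mutation increases drug sensitivity, even your low dose may selectively deplete the mutant.

Confirm that the two-hour treatment kills both strains in medium. Follow it with three thorough washes, take your early lysates, and continue with no antibiotics at all. Compare the strains' late-to-early colony count ratios. Plate the overlying medium after washing, partway through and before lysis to verify that outside bacteria remain a small fraction of each well's total. If they don't, wash better, renew the medium periodically, or harvest sooner.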